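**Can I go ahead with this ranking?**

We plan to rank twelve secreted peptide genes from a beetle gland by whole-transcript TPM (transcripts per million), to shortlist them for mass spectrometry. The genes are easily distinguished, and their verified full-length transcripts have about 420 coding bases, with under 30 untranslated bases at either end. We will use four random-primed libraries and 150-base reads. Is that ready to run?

**Best answer**

You are letting a whole-transcript total represent its coding portion, which misleads if another portion supplies much of the signal. In some peptide genes, a long 3′ untranslated region collects most of the reads, pushing a barely produced peptide up the list.

That requires enough untranslated sequence to hold reads of its own. Yours has under 30 bases per end, so even a 150-base read at the very tip is mostly coding sequence.

Run it as planned. Calculate ordinary TPM in each library, rank the twelve genes by their means, and take the leaders to mass spectrometry.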